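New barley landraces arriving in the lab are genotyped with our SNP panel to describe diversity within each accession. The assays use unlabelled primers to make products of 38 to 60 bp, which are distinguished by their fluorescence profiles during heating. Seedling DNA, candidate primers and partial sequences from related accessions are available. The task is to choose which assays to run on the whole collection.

The usual practice is to keep only the primers' 3' ends clear of variants. Yet a 5' mismatch can also delay one allele, making a heterozygote resemble the fully matched homozygote. Evidence is modest and severity will vary, so verify each assay.

1. Check entire primers against aligned sequences, and reserve extra markers to cover losses.
2. Inspect normalised and derivative curves from about two dozen varied plants. Include known hybrids, because barley mostly self-pollinates.
3. Flag any second heterozygote shape, especially one nearing a homozygote, because unequal amplification shrinks the early shoulder.
4. Rerun flagged samples to rule out pipetting errors, withholding calls that stay abnormal.
5. Sequence about 500 bp around the SNP from an abnormal heterozygote, a regular heterozygote and a homozygote, and examine both primer sites. Use outside primers, since assay primers overwrite the evidence.
6. Discard assays with variable primer sites. For essential markers, score by sequencing or shift the primer and revalidate.
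7. Replicate retained assays and sequence each curve group in every new population. Include homozygous-looking plants, since full dropout gives no visible warning.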